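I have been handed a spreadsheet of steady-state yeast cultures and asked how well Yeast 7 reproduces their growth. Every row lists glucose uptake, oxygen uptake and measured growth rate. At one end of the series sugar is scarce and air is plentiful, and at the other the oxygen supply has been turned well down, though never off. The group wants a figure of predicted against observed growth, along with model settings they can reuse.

I need both uptakes as constraints. With glucose alone, growth will simply rise linearly with sugar and I will miss fermentation. But Yeast 7 needs a further change. Its mitochondrial aspartate transport reaction r_1117 permits a loop that inflates growth when glucose is high relative to oxygen, probably by providing energy without respiration. The reaction is assigned to Agc1, whose documented jobs are glutamate transport and aspartate-glutamate exchange, and neither supports it as written. Good agreement in the well-aerated rows would tell me nothing about this.

First, I will fix r_1714 to the negative of each glucose uptake and r_1992 to the negative of each oxygen uptake, then maximize growth for a baseline.

Second, I will repeat every row after setting `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. The real aspartate-glutamate exchanger stays open.

Third, I will plot predicted minus observed growth against the glucose-to-oxygen ratio for both runs. I expect the excess at high ratios to shrink and the sound predictions to stay put.

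Fourth, if that end is still high, I will take the worst row, pin growth at its optimum and minimize the sum of absolute fluxes. I am looking for internal fluxes far above substrate uptake and for oddly large exchanges. A loop that survives minimization is probably paying for growth.

Fifth, I will read up on the protein behind each reaction in that loop, close unsupported reactions one at a time, and rerun the whole sheet after each.

Only then will I consider ATP maintenance or rescaling. Raising maintenance earlier would drag down the good predictions and leave the faulty route available. I will report slope and residuals beside the correlation, which cannot see scale errors.

The saved settings need a note that this correction is untested without oxygen. Anyone going there should first check that the model grows on their medium at all.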